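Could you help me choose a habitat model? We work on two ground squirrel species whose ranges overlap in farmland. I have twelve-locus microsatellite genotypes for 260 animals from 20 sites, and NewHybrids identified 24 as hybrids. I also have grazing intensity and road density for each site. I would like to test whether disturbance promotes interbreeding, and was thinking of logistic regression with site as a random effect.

Validate the response variable before fitting anything. On a dozen microsatellites, false hybrid calls can approach a tenth of pure animals, probably because allele lengths coincide between species. Your regression could be modelling errors in squirrels that never interbreed.

1. Gather pure references for both species, close to the overlap and well away from it.
2. Simulate parental, F1, F2 and backcross genotypes and process them exactly like your data. This matters most, as error rates are too little studied to borrow. With f as the proportion of parentals miscalled, ask whether 24 exceeds 260 × f by more than its uncertainty.
3. Compare with Structure at K = 2. It misses some hybrids, so disagreement leaves an animal undecided.
4. Reanalyze subsets of sites, with and without references, and distrust unstable labels.
5. Check suspects and references at thousands of SNPs for mixed ancestry and intermediate PCA positions.

Fit your model only if enough hybrids are confirmed. If SNPs find no admixture in shared fields, your result is support for strong isolation there.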